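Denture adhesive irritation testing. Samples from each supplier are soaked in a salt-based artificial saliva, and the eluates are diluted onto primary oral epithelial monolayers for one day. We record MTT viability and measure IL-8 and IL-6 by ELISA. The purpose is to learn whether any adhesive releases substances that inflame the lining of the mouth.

1. Test adhesive-free saliva at 1, 2.5, 5, 10 and 20% first, because it can multiply IL-8 tenfold or more while MTT looks normal.
2. Divide each blank by medium alone for both cytokines, since they can respond differently.
3. Adopt the highest percentage within limits preset from control variation, so background cannot obscure irritation. Failing that, elute in medium or pilot 3D tissue, whose IL-8 is usually less affected.
4. Keep that percentage in every dose and divide by its blank, so the ratio reflects the adhesive.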